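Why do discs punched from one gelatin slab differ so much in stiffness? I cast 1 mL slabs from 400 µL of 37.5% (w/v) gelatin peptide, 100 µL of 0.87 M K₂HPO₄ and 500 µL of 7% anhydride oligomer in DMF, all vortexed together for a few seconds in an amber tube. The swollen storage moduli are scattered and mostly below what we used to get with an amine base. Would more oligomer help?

Keep your amounts and change the order of mixing. Your amber tube is probably hiding a white precipitate that appears when strong phosphate touches the peptide, most likely through local salting out. It would dissolve with more mixing, but your oligomer is already reacting by then. The unevenness gets fixed into the slab, and extra cross-linker would not remove it.

Try this in a transparent, DMF-compatible tube:

1. Put in the 400 µL of peptide and add the 100 µL of phosphate. You now have 30% peptide and 174 mM phosphate, and you should expect it to turn cloudy.
2. Mix thoroughly for no less than 30 s. Hold it up to the light, and keep going until no haze or flecks remain. This matters more than anything else here.
3. Add the 500 µL of oligomer to the clear liquid and start your timer. This halves both concentrations.
4. Give it 5 s on the vortexer and transfer it to the mould without delay.
5. Allow about three times your old gelation time. Work out the actual pouring window and cure from a trial disc or a rheometer time sweep.
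6. Wash the gels, then compare swollen storage modulus, water content and salt-corrected dry mass with amine-base controls. Expect broad agreement, with possibly lower dry mass if your oligomer is pre-derivatised.

You may be tempted to dodge the cloudiness by putting the phosphate in at the end, but the solid would then have to dissolve in a mixture that is already setting. Don't trim the phosphate either, since it keeps the amines in their reactive, unprotonated form.

This advice has only a small evidence base, so cast one slab each way and punch discs from several positions. If you later change gelatin or raise the concentrations, check again that the premix clears.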